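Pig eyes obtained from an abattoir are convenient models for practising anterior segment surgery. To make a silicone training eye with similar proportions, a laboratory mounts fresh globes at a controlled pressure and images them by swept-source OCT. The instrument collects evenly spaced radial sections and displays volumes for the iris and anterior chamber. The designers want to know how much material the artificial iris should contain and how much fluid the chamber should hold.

Such volumes arise when software outlines each section and sweeps the areas around the scan axis. For N full-width sections, V ≈ (π/N) Σ(A × r), where the sum covers all 2N halves, A is the enclosed area and r is its centroid's distance from the axis. Tissue far from the axis thus counts most. Unfortunately, that is where pigment hides the iris root. The pupil edge also blends into the lens, so copying the displayed value risks an undersized iris, however clear the image.

On every section, first extend the root to the ciliary body junction. Then include the pupil edge and the full posterior pigment epithelium, move the angle recess to its apex, and correct the anterior lens line. Have another person check before recalculating, and revisit any iris that shrinks or chamber that moves more than a few percent.

Living human eyes can lose up to about a tenth of their iris volume to automatic outlining, while the chamber gains around 1%. These proportions cannot be assumed for excised pig eyes, so derive any offset from globes you have corrected yourself.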